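Seeing bacteria burst after lysozyme treatment, you might think their walls were fully digested. But when you purify a large envelope complex, wall-binding proteins can swamp it, probably tethered by wall that the enzyme couldn't reach. Digesting after detergent extraction helps. Completing a treatment, you see, doesn't establish that a barrier has gone.

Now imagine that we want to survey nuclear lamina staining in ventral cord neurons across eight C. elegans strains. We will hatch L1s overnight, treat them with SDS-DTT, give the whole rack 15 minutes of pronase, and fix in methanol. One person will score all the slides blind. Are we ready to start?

Again we are trusting an enzyme to clear a wall without looking. Pronase takes lysozyme's place, and the larval covering takes the bacterial wall's. This time, leftover barrier would keep antibody out, and we could record a lamina defect in perfectly normal neurons.

We can't extract everything first, since we need the anatomy. And no single time is safe: some strains open in 7 minutes and may fall apart by 15, while others need up to 30, or fail even then. Nobody knows why. So take a microlitre or two from every tube, every few minutes, and look. When fragments and single cells begin to multiply in the field, stop that tube with serum-containing medium, and let the others continue until they reach the same point.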